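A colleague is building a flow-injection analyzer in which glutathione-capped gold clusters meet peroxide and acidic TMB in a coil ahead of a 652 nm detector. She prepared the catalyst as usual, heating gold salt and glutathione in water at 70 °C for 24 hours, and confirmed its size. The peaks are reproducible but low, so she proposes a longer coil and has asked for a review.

Change the synthesis before changing the coil. A short residence time demands a fast catalyst, and her unadjusted mixture grows clusters at about pH 2. Raising it to about pH 10 before heating, with seven equivalents of NaOH per gold, gives similarly sized clusters that are some 30 times more active. The reagent stream should stay near pH 3, since neutral conditions slow the color reaction. Evidence for the size of the gain is slim, and peak heights may improve less, so she should run both preparations at the same gold concentration.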